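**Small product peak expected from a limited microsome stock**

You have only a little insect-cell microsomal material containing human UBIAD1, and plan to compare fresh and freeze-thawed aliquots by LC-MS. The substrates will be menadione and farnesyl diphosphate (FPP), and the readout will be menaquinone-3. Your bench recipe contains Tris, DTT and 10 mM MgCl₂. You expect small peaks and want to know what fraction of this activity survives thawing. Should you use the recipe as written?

Yes, keep the recipe, including its magnesium.

The supplement does cost signal when these microsomes are making menaquinone-4 from 100 nM geranylgeranyl diphosphate, and it can then distort a comparison between donors. That response varies between labs and needs checking in each preparation. Purified enzyme from yeast, with 10 µM of the longer donor, is actually stimulated by magnesium and prefers a lower pH.

Your donor is FPP. Its product increases in these microsomes as added MgCl₂ goes from 0.1 to 30 mM, so 10 mM is helping you. Removing it would make a small peak smaller. Proceed in the ordinary way:

1. Divide one preparation into matched aliquots, and put the test aliquots through your intended freezing treatment. Keep the reference material on ice for as short a time as practical.

2. Make one batch of reaction buffer with 10 mM MgCl₂, so that every tube has the same metal concentration and pH.

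3. Resuspend the membranes gently and add equal protein to replicate tubes. Uneven sampling can look like a loss of activity.

4. Include a blank without FPP and, if available, microsomes lacking recombinant UBIAD1, to establish the background.

5. Start the reactions with identical substrate concentrations, and stop them while product is still accumulating in proportion to time. Shield the quinones from light.

6. Add an internal standard before extraction. If the peak is hard to quantify, redissolve the dried extract in a smaller volume. If the standard is also weak, examine recovery and instrument response.

7. Subtract background, then divide the normalised product from thawed material by that from fresh material. Multiply by 100 to obtain the percentage retained.

Run the comparison with the usual supplement, and report it as retained farnesylation activity at 10 mM added MgCl₂.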